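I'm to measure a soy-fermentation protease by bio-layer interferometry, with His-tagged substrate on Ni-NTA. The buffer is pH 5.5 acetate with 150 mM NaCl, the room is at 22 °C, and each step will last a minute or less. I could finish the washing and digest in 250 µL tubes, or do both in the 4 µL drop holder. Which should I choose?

The obvious objection to drops is evaporation, but my steps are well under the five minutes or so at which that matters.

More important is that the options differ sixtyfold in how much they dilute anything leaving the surface. Released material that stays close can keep reacting. I remember that graphite coated from flowing reagents gets a thinner film at very slow flow, probably because iodine builds up and consumes the film-forming radicals.

My released material would be whole substrate, since acid weakens the tag's grip. A tube would disperse it, and I'd count its departure as cleavage. In a drop it might reattach, which untagged fragments can't.

In high-salt acetate-phosphate at this pH, tubes leach while drops show essentially no net loss, probably for that reason. I can only suspect the same of my buffer. I'll choose drops: a 60-second tube wash to clear excess protein, a 30-second wash in a fresh drop, then 4 µL of enzyme. First I'll run buffer alone for the full measurement time. It should be level, or I'll need another capture chemistry.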